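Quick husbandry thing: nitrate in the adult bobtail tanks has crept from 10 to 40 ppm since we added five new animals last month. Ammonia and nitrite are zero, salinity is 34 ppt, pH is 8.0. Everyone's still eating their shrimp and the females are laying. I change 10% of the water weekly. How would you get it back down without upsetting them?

I'd use larger, more frequent water changes. Zero ammonia and nitrite show that your biofilter is coping, and the extra animals are simply producing more nitrate than 10% a week removes. With everyone eating and laying, 40 ppm isn't an emergency, though I'd aim for under 20.

- Change 20% every two or three days for two weeks. Four changes would take 40 ppm to about 16 with no new input, so expect around 20 after five or six.
- Match the new water closely. Mix and aerate it overnight, keeping it within 1 ppt, 1°C and about 0.1 pH unit of the tank.
- Refill slowly during the day, while they're buried, ideally through the sump. Keep egg clutches submerged, and have spare water ready in case anyone inks.
- Remove shrimp remains each morning, and rinse filter socks and sponges twice weekly, before the waste breaks down. Siphon the sand lightly, one unoccupied section at a time, and leave the biological media alone.
- Clean and adjust the protein skimmer, or add one, since it removes waste before it becomes nitrate.

Once you're there, try 25 to 30% weekly, split over two changes. Test just before a change each week and adjust: if nitrate rises by 5 ppm a week, replacing 25% weekly will hold the peak near 20.

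If the number barely moves, test freshly mixed seawater and check your kit against a standard, as exhausted RO/DI cartridges or old reagents could be responsible. If both are fine and the changes become a chore, a Chaetomorpha refugium gives steady nitrate removal. Shield its light so the squid keep their dark period.

Check alkalinity weekly as well, aiming for about 8 to 10 dKH. The extra nitrification consumes it, and it will fall before your pH does.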